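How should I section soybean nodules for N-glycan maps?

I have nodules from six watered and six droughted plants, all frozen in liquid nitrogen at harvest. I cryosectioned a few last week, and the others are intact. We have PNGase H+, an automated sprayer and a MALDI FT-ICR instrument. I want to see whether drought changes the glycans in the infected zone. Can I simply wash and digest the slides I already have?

Use the intact nodules, and make formalin-fixed paraffin blocks from them. Expect few or no glycans from your existing slides, whereas a fixed section may give a couple of dozen compositions. Unfixed glycoproteins probably wash away, or their glycans become inaccessible on dehydration. Freezing at harvest is fine provided that fixation follows.

1. Leave the nodules in 10% formalin for 24 hours, then under cold running water for 30 minutes.
2. Give them an hour in 70% ethanol and another in 80%.
3. Use two baths each of 95% ethanol, absolute ethanol, xylene and 60°C paraffin, the first for 60 minutes and the second for 90. Embed them.
4. Put 7 µm sections from watered and droughted plants on the same indium tin oxide slide.
5. Bake for an hour at 60°C, dewax with two three-minute xylene baths, and work down through graded ethanol to water.
6. Steam for 30 minutes in citraconic buffer at around pH 3.
7. Go directly to the desiccator. PNGase F protocols exchange into water here, but your enzyme prefers about pH 2.6, so leave the acid on.
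8. Spray PNGase H+ at about 100 U/mL, using 15 passes at 25 µL/min. Incubate in a humid box for two hours at 37°C.
9. Spray 7 mg/mL CHCA in 50% acetonitrile with 0.1% trifluoroacetic acid. Collect positive ions with 50 µm pixels, or 15 µm for cell types.

Support for this is slim and not every lab sees the same thing, so run one section first. Match sodium adducts within 3 ppm, discarding sialylated hits, plain hexose oligomers and off-tissue signals. You want xylosylated and core-fucosylated glycans, with no signal in cracks. If you get almost nothing, suspect fixation, retrieval or pH.

Fixing last week's sections on the slide might rescue them, but trust that only after checking against a paraffin control.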